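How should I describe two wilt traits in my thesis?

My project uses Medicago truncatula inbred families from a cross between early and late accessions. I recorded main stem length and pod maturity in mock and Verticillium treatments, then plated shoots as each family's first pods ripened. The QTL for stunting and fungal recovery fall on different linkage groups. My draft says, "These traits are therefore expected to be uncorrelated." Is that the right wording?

Best answer: That conclusion does not follow from the maps. QTL scans miss small effects, and both traits may follow development time, which probably varies widely in your cross.

Make a table with one row per family. Enter days to pod maturity in mock plants (D), mean inoculated stem length divided by the mock mean (H), and the percentage of shoots yielding fungus (C). Mock dates matter because infection can hurry slow families more than fast ones.

Your expectation from development alone is r(H,D) × r(C,D). Should slow families retain less length and also carry less fungus, two moderate negative correlations would give about +0.3. The best-looking families would then tend to be the more colonised ones. That direction is not assured in Medicago, so calculate both terms.

Next, find the remaining association with [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], resampling families for an interval. Keep separate experiments separate.

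Write that "no shared QTL were detected", then give the predicted, observed and partial correlations. Even if the last is near zero, say only that development could explain the association.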